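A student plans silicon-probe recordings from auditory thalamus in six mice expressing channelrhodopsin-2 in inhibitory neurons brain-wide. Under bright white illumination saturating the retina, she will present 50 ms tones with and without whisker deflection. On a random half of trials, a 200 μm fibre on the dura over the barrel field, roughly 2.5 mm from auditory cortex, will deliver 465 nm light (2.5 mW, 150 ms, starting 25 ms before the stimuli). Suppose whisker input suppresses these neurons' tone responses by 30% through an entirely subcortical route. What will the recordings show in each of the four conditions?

Taking the response to tone alone as 100%, she should record about 70% for tone plus whisker deflection, about 100% for tone plus light, and about 70% for tone plus whisker deflection plus light.

The light drives inhibitory neurons beneath the fibre, silencing barrel cortex from before stimulus onset until after the tone ends. An entirely subcortical pathway does not need that cortex, so the suppression persists.

Could silencing spread to auditory cortex and shift thalamic firing by removing its feedback? At 2.5 mW, strong silencing should extend roughly a millimetre or somewhat more, and be weak by 2.5 mm. Blue light also attenuates too steeply to drive inhibitory neurons appreciably at thalamic depth. Any small baseline shift would be shared by both light-on conditions, between which the whisker effect is measured. The bright background prevents the flash from acting as a visual stimulus, and random interleaving balances drift.

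Whisker deflection will therefore reduce tone responses by about 30% whether barrel cortex is active or silenced.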